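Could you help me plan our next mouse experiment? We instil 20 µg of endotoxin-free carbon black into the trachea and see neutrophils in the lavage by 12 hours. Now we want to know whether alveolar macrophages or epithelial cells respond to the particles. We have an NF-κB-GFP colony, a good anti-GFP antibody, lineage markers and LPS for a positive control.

The usual approach is to co-stain sections for GFP and lineage markers, but after so mild a stimulus every cell type can be blank in an inflamed lung. Poor sensitivity is the likely, unproven reason. Bright LPS sections show only that strong activation is detectable. Let qPCR of purified cells decide.

1. Compare carbon, time-matched vehicle and LPS in at least four independent preparations each. Start at 12 hours, adding macrophages at 3 and 6 hours.
2. Sort lavage macrophages so that neutrophil RNA cannot mimic activation.
3. Perfuse the lungs, digest with dispase, and remove CD45-positive cells and fibroblasts. Check type II purity with pro-surfactant protein C.
4. Measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Ct of Actb and Hprt to obtain ΔCt, then the same population's vehicle ΔCt to obtain ΔΔCt. Induction is 2^(−ΔΔCt).

Call a population responsive when several targets rise reproducibly, even without GFP. Type I cells are largely lost in this preparation and remain untested.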